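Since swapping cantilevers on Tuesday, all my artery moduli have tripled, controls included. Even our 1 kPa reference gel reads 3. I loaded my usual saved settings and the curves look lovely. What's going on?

Your saved settings almost certainly loaded the old cantilever's calibration. A threefold rise in the reference gel as well as the arteries points to a scaling error, and a wrong spring constant or deflection sensitivity still gives lovely curves. Check whether files from before and after Tuesday list identical values.

The spring constant is my first suspect, since using a value three times too high triples the modulus. Let the new probe settle in buffer for 20 to 30 minutes, measure deflection sensitivity on clean glass, then run a thermal tune. Do this after loading your settings so they can't overwrite the new values, and remeasure the gel.

If it still reads 3 kPa, check the probe's box against the tip shape and radius in your analysis. For a sphere, the fitted modulus scales with the inverse square root of the entered radius, so radius alone would need a ninefold mismatch. That is possible if you changed probe type. If everything matches, inspect the tip for debris and try another freshly calibrated probe on the gel.

Your data since Tuesday should be recoverable. Calibrate this cantilever before removing it, then refit the raw curves with the correct values. Avoid simply dividing by three, because a sensitivity error affects indentation as well as force. If the laser has been moved since, today's sensitivity is only approximate for those sessions, so check it against any gel curves from the same day.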